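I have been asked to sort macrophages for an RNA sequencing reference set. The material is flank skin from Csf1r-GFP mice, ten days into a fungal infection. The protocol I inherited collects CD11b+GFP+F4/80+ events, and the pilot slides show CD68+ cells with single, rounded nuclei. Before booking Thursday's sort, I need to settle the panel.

My tube could contain two populations. In inflamed skin, Ly6G+ cells of probably non-monocyte origin can share GFP, F4/80, CD68 and that nuclear shape. Day ten is no reassurance, because they can build up after monocytes. I will add Ly6C and Ly6G (1A8), collect Ly6G+ and Ly6G− singlets separately, and apply the macrophage gate within the latter. Separate CX3CR1-GFP mice would help check origin. The complete phenotype rests on one viral model, so I will measure Ly6G+ frequency first. If it is negligible, the inherited gate will do.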